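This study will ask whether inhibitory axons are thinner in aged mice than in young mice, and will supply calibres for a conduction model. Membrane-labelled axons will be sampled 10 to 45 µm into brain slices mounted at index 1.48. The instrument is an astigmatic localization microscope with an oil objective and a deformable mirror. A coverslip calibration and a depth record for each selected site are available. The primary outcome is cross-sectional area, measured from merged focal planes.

Axial encoding will be equalized across depths before areas are compared. Residual higher-order spherical aberration reduces spot ellipticity despite adaptive correction. A single astigmatism setting would therefore flatten deeper axons, and unequal sampling depths could masquerade as an age effect. Depth-specific recalibration alone would leave the deep measurements less precise.

For each depth, we will simulate a vectorial point spread function incorporating the oil and tissue indices, refocus it, and subtract only the mirror's corrected modes. We will add candidate astigmatism amplitudes and fit the spots with our localization software. The amplitude that best reproduces the coverslip curve of wx − wy against z will be applied after correction at that depth. We expect deeper sites to need more.

Overlapping planes will be merged after drift and focal-shift correction. Sites must return known stage steps, scaled for focal shift, and show agreement between planes. Areas will be fitted perpendicular to each axon, summarized per animal and inspected for depth trends.

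Consistent encoding does not establish absolute diameter accuracy, so calibres will be checked independently before modelling.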